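What becomes of a real event that leaves the wrong evidence? In today's fisheries reading, a port call counts only if the vessel transmits from within the harbour boundary. Units sometimes fall silent there, so actual calls vanish and the trips on either side are merged.

The fly genetics paper had a similar difficulty. After a transposon is removed, lines with normal-sized PCR products get dismissed as unchanged. Yet such a line can lack detectable protein, perhaps because of a small defect in distant regulatory DNA. Each screen requires something that only most true cases have.

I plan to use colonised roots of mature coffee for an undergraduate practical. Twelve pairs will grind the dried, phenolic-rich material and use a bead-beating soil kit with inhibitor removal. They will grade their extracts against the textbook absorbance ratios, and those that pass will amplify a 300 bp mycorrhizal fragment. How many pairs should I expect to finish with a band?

My grading step has the same weakness, because it dismisses candidates before the decisive observation. Textbook ratios stand where the harbour signal and the changed product size stood. An extract full of harmless ultraviolet absorbers is the silent boat or the normal-looking mutant. As written, the practical will probably stop nearly every pair and teach them that usable DNA is ruined.

The analogy can't tell me which preps amplify. That comes from the limited experience with coffee, where kit extracts can work at A260/280 near 1.1 and A260/230 near 0.3, and CTAB extracts with somewhat higher ratios can fail. I expect most pairs to get a band if allowed to continue. Everyone will divide their reading by 20 to get the dilution factor, inflated though it probably is, and use 2 µL in 25 µL. A distinct 300 bp band with an empty no-template lane will be the pass mark.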